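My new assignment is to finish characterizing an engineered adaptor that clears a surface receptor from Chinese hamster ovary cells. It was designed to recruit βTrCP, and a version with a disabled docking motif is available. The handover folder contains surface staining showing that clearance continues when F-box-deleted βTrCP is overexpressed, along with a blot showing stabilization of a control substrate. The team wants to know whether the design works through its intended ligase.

I cannot reject βTrCP yet. This competitor can protect a control while missing a dependent target at any tested dose. The evidence is narrow, so I will check our cells by deleting both paralogs, verifying every allele and reintroducing each alone, since they may not substitute for each other. My measure is staining without adaptor divided by staining with it. Dependence predicts a decline toward one that add-back reverses. The docking mutant should match the intact adaptor in the knockout. If it does not, I must consider other lost binding partners.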